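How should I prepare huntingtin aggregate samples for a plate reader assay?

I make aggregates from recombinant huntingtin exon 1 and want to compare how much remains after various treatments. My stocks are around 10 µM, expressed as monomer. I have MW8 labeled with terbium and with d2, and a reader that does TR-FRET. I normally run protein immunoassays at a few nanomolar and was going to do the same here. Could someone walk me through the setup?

Best answer: Recombinant huntingtin aggregates give a detectable MW8/MW8 TR-FRET signal only above roughly 40 nM in monomer equivalents, and the useful range extends about a hundredfold from there. A few nanomolar will probably be indistinguishable from buffer. A plausible explanation is that FRET requires two closely spaced antibodies and is read with unbound label still present. Aggregates may also bury many of their epitopes.

1. Plan on about 500 nM in the well. Multiply that by the smallest surviving fraction you want to quantify, and make sure the result is several times the detection limit. Following a fall to one tenth would require a higher start.
2. Scale the antibodies to your volume. Use 1 ng MW8-terbium and 10 ng MW8-d2 for every 6 µl, which means about 3.3 ng and 33 ng in a 20 µl well.
3. Resuspend the 10 µM stock and dilute it tenfold in buffer containing albumin and Tween-20. Add 10 µl to 10 µl of antibody mix, leave it for one hour at room temperature, and read at 665 and 615 nm.
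4. Before committing treated samples, run twofold dilutions from a few micromolar to about 20 nM alongside replicate blanks. Your detection limit is the concentration whose 665/615 ratio equals the blank mean plus three standard deviations. Pick a working point high in the proportional region. Near-blank signal calls for more sample, whereas signal that rises on dilution suggests antigen excess, known as the hook effect.
5. Include uncleaved fusion protein and a cleaved short-repeat protein such as Q16 to check specificity. MW8/MW8 favors aggregates, while 4C9/4C9 can also respond to these controls.

If you cannot stay well above the limit, use a washed electrochemiluminescence assay, where the same pair detects tens of picomolar. Dilute much further for that format, since unaggregated protein can register from about 1–20 nM.

Do not skip the titration. The evidence behind these figures is narrow, they may shift with labeling, reader and aggregate structure, and they do not tell you where a hook begins.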